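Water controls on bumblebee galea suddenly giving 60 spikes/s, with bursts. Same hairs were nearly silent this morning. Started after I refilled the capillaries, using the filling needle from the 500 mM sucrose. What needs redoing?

You've most likely carried sucrose into the water capillaries. Even 1% carryover gives 5 mM, enough to drive galeal sugar neurons, and bursting is typical of their sugar response.

Discard every capillary filled with that needle since it held the sucrose, along with any water or stock it was dipped into. Rinse the electrode holder and silver wire thoroughly, since they carry sugar to the next capillary. Then fill new glass with fresh water using a new syringe and needle.

Rinse the galea with clean water, blot it gently and rest it for about ten minutes. Test a few of the same hairs and one you haven't touched. If all are quiet, confirm that they still respond to 10 mM sucrose and carry on. If only the previously touched hairs fire, suspect dried sugar and rinse again. If all fire, change the wire and water source, then try a fresh preparation in case this one is deteriorating.

Redo everything recorded with the refilled capillaries, including test solutions, because dilute sucrose and other sugars will also be contaminated. Subtracting the water response won't rescue them, as carryover varies between fills. This morning's recordings can stay, as can the 500 mM responses if the hairs were properly rested. From now on, keep a labelled syringe and needle for each solution.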